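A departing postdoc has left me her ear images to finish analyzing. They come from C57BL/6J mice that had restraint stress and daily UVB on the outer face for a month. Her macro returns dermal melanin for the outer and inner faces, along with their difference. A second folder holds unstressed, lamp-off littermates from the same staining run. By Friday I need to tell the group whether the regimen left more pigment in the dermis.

I cannot answer from the difference column. The inner dermis may have dropped below normal, and subtraction would count that loss as extra pigment even with a flat total. Support for such a drop is still slim, so I will look for it using the littermates.

I will run both folders at one threshold and calculate each mouse's melanin area per millimeter. Then I need treated-over-control estimates, with intervals, for outer, inner and both added together. Unless that last figure rises, outer up and inner down lets me report only that the pigment is distributed differently.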